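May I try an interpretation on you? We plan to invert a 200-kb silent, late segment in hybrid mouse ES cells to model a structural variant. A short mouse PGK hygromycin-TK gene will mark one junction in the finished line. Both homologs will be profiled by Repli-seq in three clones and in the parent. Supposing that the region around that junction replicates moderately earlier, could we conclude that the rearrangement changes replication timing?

Reviewers will first ask whether that homolog was always earlier, which your parental profiles will settle. The harder problem is that your model contains an active component that the real variant lacks. When the method of making a change leaves something working at the same spot, the outcome belongs to both, and independent clones reproduce the combination perfectly well.

In your line, the leftover is a transcribed marker at the very junction where you would see the shift. It could advance replication by itself, and you would attribute to the variant something that its natural carriers never experience. You could conclude only that inversion plus cassette replicates earlier.

A moderate advance is just what mouse PGK on short hygromycin-TK can produce in a silent late domain in these cells, probably through transcriptional elongation. Human PGK gives no detectable advance in the same position, and very seldom does elsewhere. The mouse PGK evidence is from a single locus, so treat it as a rival explanation to be tested.

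As the line is not yet made, use sequence-verified human PGK, with a short, terminated transcript that faces no long gene after inversion. Make a control with the cassette at that breakpoint and no inversion. For each line, calculate edited allele minus homolog in 50-kb bins, then subtract the parental difference. The control should stay within replicate variation. If it advances, or nascent RNA shows more transcription around the cassette after inversion, remove the marker and measure again before making the claim.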